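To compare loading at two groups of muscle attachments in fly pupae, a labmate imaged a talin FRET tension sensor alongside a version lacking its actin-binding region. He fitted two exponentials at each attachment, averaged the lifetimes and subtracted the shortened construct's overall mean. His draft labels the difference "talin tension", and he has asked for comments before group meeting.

That label needs more support. First refit, because the fast component is probably tissue autofluorescence: estimate its lifetime field-wide, hold it fixed for each attachment and keep only the slow lifetime. Next, validate the zero. Truncation usually shortens lifetime, yet can lengthen it in mouse nuclear envelope sensors, and that sparse evidence cannot predict talin's behaviour. His control should localise correctly, read alike at both sites and average below the sensor, with donor-only reading longest. Relaxing actomyosin should move the sensor towards the control. If the sensor responds but the baseline fails, he should drop the subtraction.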